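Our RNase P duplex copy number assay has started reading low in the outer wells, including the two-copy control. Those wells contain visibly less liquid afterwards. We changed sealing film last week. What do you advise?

This is almost certainly evaporation through a poor seal, and the new film is the obvious suspect. Go back to the old film, or the optical film recommended for your instrument, and repeat the affected samples. Losing water concentrates the salts and primers, which affects the target and RNase P reactions unequally, so the duplex doesn't cancel the error.

If you need to keep the new film, check that it is meant for qPCR and suits your plates. Some films are pressure-activated and barely stick until pressed hard, while others need a heat sealer. Keep the plate rim dry, work firmly over the whole surface with an applicator, then go around all four edges and spin the plate briefly.

To confirm the cause, run your two-copy control from one master mix in corner, edge and central wells, on one plate with each film. Weigh the sealed plates before and after cycling, and compare the difference between target and RNase P Ct across positions. It should stay within about 0.2 cycles. A passive reference such as ROX drifting upwards in the outer wells is another sign of evaporation, and you can look for that in your existing runs.

If both films leak, check for warped plates, the correct tray or compression pad if your instrument uses one, and the heated lid's temperature and closure. Persistent loss along one side suggests uneven lid pressure and warrants a service call. Until it's fixed, use only the inner wells, with 20 microlitre reactions on a 96-well plate.

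Review every run since the change, and don't try to correct the low values mathematically. Where the calibrator sat in an outer well, the whole plate is suspect, because a low calibrator makes sound inner wells read high and could hide a deletion. In future, spread the calibrator replicates around the plate.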